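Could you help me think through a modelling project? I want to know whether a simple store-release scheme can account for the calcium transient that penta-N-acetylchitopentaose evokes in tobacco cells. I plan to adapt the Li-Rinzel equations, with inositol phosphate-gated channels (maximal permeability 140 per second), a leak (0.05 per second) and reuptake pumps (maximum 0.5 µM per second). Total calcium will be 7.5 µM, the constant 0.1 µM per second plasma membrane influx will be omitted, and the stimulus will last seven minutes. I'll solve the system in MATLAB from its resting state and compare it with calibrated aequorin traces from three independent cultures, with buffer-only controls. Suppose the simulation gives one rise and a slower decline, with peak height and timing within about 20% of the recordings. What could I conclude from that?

The model is closed, whereas the recorded cells exchange calcium with their medium. The omitted influx would deliver 42 µM over seven minutes, which looks large beside a 7.5 µM total. However, resting influx is balanced by efflux, and a closed model drops both. Stimulated entry could contribute substantially in real cells, but excluding it is precisely the hypothesis being tested. It limits the interpretation without invalidating a fit.

The comparison also sets one simulated cell against a population. Aequorin sums many cells and weights high calcium disproportionately, so asynchronous spikes could appear as one smooth transient. Buffer controls reveal injection artefacts but cannot cancel this averaging. It would matter greatly for claims about single-cell kinetics, and much less for a coarse description of the population response.

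The supposed agreement would therefore show that this store-release scheme, with these parameters and this stimulus input, is sufficient to reproduce the measured transient's approximate height, timing and shape. That answers the question posed, more persuasively if the parameters were fixed beforehand. It would not establish that tobacco uses inositol phosphate-gated channels, that the parameters are unique, or that external calcium is unnecessary. Recording just after chelating external calcium with EGTA would test that last point.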